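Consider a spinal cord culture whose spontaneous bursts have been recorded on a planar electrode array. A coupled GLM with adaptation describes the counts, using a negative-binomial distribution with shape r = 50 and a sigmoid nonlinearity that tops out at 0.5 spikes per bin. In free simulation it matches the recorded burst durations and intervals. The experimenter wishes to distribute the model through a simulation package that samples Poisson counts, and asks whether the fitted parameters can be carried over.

A change of sampler matters when the mean count λ during bursts approaches or exceeds r. Negative-binomial sampling then produces many additional empty bins, which seem to help end self-sustaining activity. In such a model, Poisson sampling with the same parameters tends to give frequent, extended bursts, while a Poisson refit tends to give very few.

The deciding quantity is the ratio of the two variances, 1 + λ/r, at the height of a burst. Here λ cannot exceed 0.5 and r is 50, so the ratio is at most 1.01. The chance of an empty bin at that ceiling is about 61% under either distribution. The model is already almost Poisson throughout its range, and whatever ends its bursts will survive the transfer.

The experimenter should therefore copy the parameters, keep the same bin width and use the package's standard sampler. Neither refitting nor added noise is needed. As with any export, a free run should confirm that burst durations, sizes, intervals and the order of electrode recruitment still agree with the recording.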